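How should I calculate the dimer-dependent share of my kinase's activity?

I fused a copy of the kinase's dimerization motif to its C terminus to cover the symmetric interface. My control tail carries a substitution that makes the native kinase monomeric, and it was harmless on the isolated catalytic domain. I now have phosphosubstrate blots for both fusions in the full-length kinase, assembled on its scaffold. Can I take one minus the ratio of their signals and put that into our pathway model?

Best answer: First establish that your denominator represents uninhibited kinase. In the native dimer, your substitution damages both partners. Your mutant tail faces an intact site and is held right beside it, so it could still inhibit completely. The ratio would then understate dependence on the interface.

The isolated domain cannot settle this. Because the tail imitates a partner, whatever tightens partner binding in the scaffolded kinase may tighten tail binding too.

Make a scrambled tail with the same composition and linker, moving the key contact residues out of register. Assay it beside the unfused and native-tail proteins at equal concentrations, all full length, with your actual scaffold and buffer. If the scramble matches unfused kinase and the native tail inhibits, calculate 1 − (native-tail signal/scramble signal), using background-subtracted bands in the linear range. If the scramble inhibits, try another scramble and the linker alone first.

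Support for this precaution comes from one enzyme, so your comparison is the real test. Label the parameter "interface-dependent," since that surface might also bind the scaffold.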